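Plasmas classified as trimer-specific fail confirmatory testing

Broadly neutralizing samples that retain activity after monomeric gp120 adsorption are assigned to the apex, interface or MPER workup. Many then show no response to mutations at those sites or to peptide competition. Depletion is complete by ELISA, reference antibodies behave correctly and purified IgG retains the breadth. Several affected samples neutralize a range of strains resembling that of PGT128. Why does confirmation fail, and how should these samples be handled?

These samples most likely contain V3-glycan (N332) antibodies that your gp120 failed to capture. Complete depletion by ELISA only shows that antibodies binding that protein are gone, so the remainder need not target the apex, interface or MPER. They may prefer trimers or need glycans that differ on recombinant gp120. How often this happens is uncertain and may vary by cohort, so check your samples directly.

- Test N332 and N301 knockouts in four or more sensitive strains, including double knockouts because neighboring glycans can compensate. Consistent threefold drops support the assignment and outweigh failed adsorption.
- Check that the gp120 carries the N332 and N301 glycans and binds PGT128 after coupling. Other reference antibodies can pass despite a missing epitope.
- Readsorb with a PGT128-reactive gp120 from a strain the plasma neutralizes, though even this may not deplete the activity.

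If the knockouts are negative, consider trimer-preferring CD4-binding-site antibodies or mixed specificities, using loop D mutants and stabilized trimer adsorption. Meanwhile, report the samples as "not adsorbed by this gp120," and add N332 testing before future assignments, whatever the adsorption shows.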